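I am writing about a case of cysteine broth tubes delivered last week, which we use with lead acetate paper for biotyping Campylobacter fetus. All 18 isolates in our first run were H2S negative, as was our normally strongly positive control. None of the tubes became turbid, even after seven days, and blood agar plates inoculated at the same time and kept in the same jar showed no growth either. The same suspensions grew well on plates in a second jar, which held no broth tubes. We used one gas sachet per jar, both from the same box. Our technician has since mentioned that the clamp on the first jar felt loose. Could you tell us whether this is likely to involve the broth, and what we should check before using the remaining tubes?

The broth is unlikely to be at fault. The blood agar plates in the first jar also failed, while the same suspensions grew in the second, which points to that jar's atmosphere. A leak at the loose clamp is the likeliest cause, followed by a faulty or slowly sealed sachet. The H2S results are invalid because nothing grew, so please do not record them as negative.

Inspect the clamp, gasket and rim, replace anything worn, and confirm that the sachet suits the jar's volume. Close the lid promptly once the sachet is opened.

Before repeating all 18, put two tubes inoculated with your positive control into the jar that worked, with an inoculated blood agar plate. Use a heavy suspension of fresh 48-hour growth, loosen the caps, keep the papers clear of the broth and incubate at 37 °C for three to five days. Run an uninoculated tube as well, and test the repaired jar with a control plate alone.

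Turbidity and blackening, with a clean blank, mean that you can use the remaining tubes. Growth without blackening calls for fresh papers first. If the plate grows but the broth stays clear, the broth does become suspect, so compare another lot and send the supplier the lot number and results. Meanwhile, subculture or freeze the isolates from the second jar so they are ready for the repeat.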